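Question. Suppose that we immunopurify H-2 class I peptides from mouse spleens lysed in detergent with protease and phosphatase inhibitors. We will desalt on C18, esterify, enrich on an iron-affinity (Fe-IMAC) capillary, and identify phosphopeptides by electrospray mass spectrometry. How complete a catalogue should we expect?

Model answer. A sensitive detector will receive whatever the cleanup retains alongside the target. Such companions can weaken a signal until scarce targets seem absent. Enzymes can likewise miss a diatom sugar polymer in concentrated, desalted medium, possibly because other retained polymers inhibit them.

Here C18 can retain detergents and polymers, which probably suppress ionization, and it can also lose hydrophilic peptides. Suspect an incomplete catalogue, although the limited evidence comes from human material.

Use a hydrophilic interaction (HILIC) tip instead. Load and wash in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Include 100 U/mL Benzonase and 2 mM MgCl₂ during lysis so that DNA does not block the capillary. Esterify in two 15-minute rounds, since long reactions increase side products. To settle the matter for mouse, spike in phosphopeptide standards and split one sample between the cleanups. If the suspicion is right, HILIC should give stronger standards and more identifications.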